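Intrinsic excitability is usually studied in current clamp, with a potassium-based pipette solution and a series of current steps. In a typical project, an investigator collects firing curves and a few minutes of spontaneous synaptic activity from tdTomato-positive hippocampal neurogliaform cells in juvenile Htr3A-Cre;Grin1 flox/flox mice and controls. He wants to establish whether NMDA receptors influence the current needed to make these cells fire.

A comparison by genotype may reveal only half the true difference, because many fluorescent cells still have working receptors. Under Htr3A-Cre, about a quarter lose all synaptic NMDA current, another quarter have reduced NMDA/AMPA ratios, and half stay above 1. Waiting from P6–11 until P16–21 does not help. The same allele yields almost total loss under Nkx2.1-Cre, so each pairing needs its own calibration. Since current clamp cannot supply the ratio, a proxy is required.

Begin with a voltage-clamp series in mutants and in controls of the same age and lineage. Record each cell's spontaneous excitatory event rate. With GABA receptors blocked, measure the evoked AMPA peak at −70 mV. Then block AMPA receptors, measure the NMDA peak at +50 mV with the same stimulus, and divide NMDA by AMPA. Verify some responses with AP5. Examine absolute NMDA amplitudes as well, since AMPA currents can double after receptor loss.

Next, define affected cells as those below the lowest control ratio, and check how well event rate identifies them. A rate above the control maximum, roughly 4 Hz, should catch most affected juvenile cells. Establish your own threshold, and measure rates under the same conditions in the main experiment.

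Divide the number of affected cells required by the affected fraction. Twelve will take about twenty-four recordings, plus an allowance for those the proxy misses.

Classify every cell, plot firing threshold against the proxy, and analyze the classes separately. Never test event rate as an outcome, because it defined the groups. Apparent escapers and unlabeled neurogliaform cells provide controls within mutant slices. If both resemble wild type while affected cells differ, the effect is probably cell autonomous. A common shift suggests a network change.

These classes describe function and do not prove genotype. The proportions have thin support and the cause of escape is unknown, so let your pilot overrule them. If it shows uniform loss, no subdivision is needed.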